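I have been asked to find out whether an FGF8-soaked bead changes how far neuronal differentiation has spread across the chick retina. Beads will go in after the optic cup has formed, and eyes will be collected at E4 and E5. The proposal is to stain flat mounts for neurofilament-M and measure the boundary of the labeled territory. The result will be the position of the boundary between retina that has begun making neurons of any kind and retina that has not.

Neurofilament-M at this age makes me stop and ask what the label is supposed to stand for. In central chick retina at E5–E6, it transiently marks precursors of the other neuronal classes along with ganglion cells. That spoils an experiment in which labeled cells are counted as ganglion cells, since more neurogenesis can look like a change of fate.

My job, though, is to locate where neurons of any kind have started to appear. A labeled amacrine precursor is as good evidence of that as a labeled ganglion cell. Once the optic cup has formed, neurofilament-M is suitable for mapping this front, so the proposed stain answers the question and I have no need to sort the cells by class.

First, I will place FGF8 beads and buffer-soaked control beads at the same retinal position in embryos of the same Hamburger–Hamilton stage. I will stage them again at collection, because the labeled territory expands quickly and a slightly older embryo could mimic a bead effect.

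Next, I will fix the eyes, mark their orientation and stain both groups together. I will flatten each retina with the same pattern of cuts and image all of it at fixed settings.

With the images coded, I will trace the outer limit of labeled cell bodies, using one rule throughout. I will measure from the optic nerve head to that limit and divide by the distance to the retinal margin along the same line, which allows for differences in eye size. I will do this on the bead side and on the opposite side.

Finally, I will compare FGF8 and control eyes within each stage, treating each embryo as one replicate. I am going ahead with neurofilament-M alone and will report the position of the neuronal differentiation front.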